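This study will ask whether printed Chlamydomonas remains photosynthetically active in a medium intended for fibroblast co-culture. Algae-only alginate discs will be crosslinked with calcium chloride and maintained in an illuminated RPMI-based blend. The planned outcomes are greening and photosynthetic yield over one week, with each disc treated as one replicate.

Direct transfer from strontium into an RPMI blend abolishes detectable photosynthesis within four days in one Scenedesmus strain printed in alginate-methylcellulose. An immediate five-minute soak in its own medium prevents this, whereas rinsing is inadequate. Neither finding is established for our system.

We will therefore divide one crosslinked batch among direct transfer, five minutes in algal medium first, and algal medium throughout, comparing at least three discs each on days four and seven. Failed algal-medium controls mean troubleshooting and repeating, while growth in controls alone means testing the blend. Otherwise, we will adopt soaking if it outperforms direct transfer and omit it if both grow equally well.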